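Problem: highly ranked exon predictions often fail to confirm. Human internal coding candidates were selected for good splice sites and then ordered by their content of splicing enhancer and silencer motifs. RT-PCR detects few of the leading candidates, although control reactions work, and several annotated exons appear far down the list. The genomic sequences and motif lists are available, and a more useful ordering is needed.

The usual first response is to tighten the motif-density threshold. This still rewards pseudo-exons in regions where all the sequence looks favorable, and it discards more real exons from unfavorable regions. A better guide is whether the candidate departs from its adjacent introns, as real exons tend to do, particularly in silencer content.

Rescore with a local baseline. Remove 3 bases from both ends of the sense-strand candidate. Take 100 bases from each intron, beyond the 20 just upstream and the 6 just downstream. Scan each piece separately, counting a base once however many motifs overlap it. With De as the candidate's covered fraction and Di as that of both flanks together, calculate (De − Di) / max(De, Di) for each list. Use zero when neither has coverage.

Start by favoring enhancer values above +0.14 and silencer values below −0.22, then tune these by cross-validation. If false leads persist, look for antisense Alu overlap. These repeats are silencer-poor even when unspliced and need Alu pseudo-exons as their reference. Some errors will remain, and weak values cannot exclude rarely used exons.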